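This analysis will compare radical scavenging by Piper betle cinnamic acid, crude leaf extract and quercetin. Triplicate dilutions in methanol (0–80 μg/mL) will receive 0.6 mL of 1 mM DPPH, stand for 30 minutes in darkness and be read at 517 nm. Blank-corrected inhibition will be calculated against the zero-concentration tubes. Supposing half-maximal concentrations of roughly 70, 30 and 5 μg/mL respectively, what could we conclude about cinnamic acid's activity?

The zero-concentration tubes contain methanol and DPPH, so they already include any effect of the solvent on the radical or its colour. To inflate the apparent activity, methanol would have to bleach DPPH appreciably and be more abundant in the sample tubes. DPPH is stable enough in methanol over 30 minutes in darkness for it to be the standard solvent, and dilutions made to equal volume contain essentially equal amounts. Inhibition that rises with concentration can therefore be assigned to the dissolved sample.

We will calculate percentage inhibition as 100 × (1 − sample absorbance/control absorbance), using blank-corrected readings, and estimate each half-maximal concentration from its curve, reporting the spread among triplicates. A lower value means stronger scavenging.

On the supposed figures, quercetin ranks first, the crude extract second and the cinnamic acid preparation last. By mass, the preparation is roughly 14 times less potent than quercetin and a little under half as potent as the extract, reaching 50% inhibition only near the top of the tested range. That order makes chemical sense, since cinnamic acid lacks the phenolic hydroxyl groups that make quercetin a good hydrogen and electron donor.

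We would conclude that the cinnamic acid preparation has measurable but comparatively weak DPPH-scavenging activity under these conditions. Since the whole extract outperforms it weight for weight, other leaf constituents must supply most of the extract's activity.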